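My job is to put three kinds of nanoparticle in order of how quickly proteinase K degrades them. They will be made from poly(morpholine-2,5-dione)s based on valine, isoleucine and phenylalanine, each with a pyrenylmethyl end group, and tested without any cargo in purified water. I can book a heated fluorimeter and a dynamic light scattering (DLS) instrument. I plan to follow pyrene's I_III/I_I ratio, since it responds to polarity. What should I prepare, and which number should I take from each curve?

My instinct is to wait for a fall as pyrene leaves the core for water, but that would mislead me. These particles start at a water-like ratio of about 0.6, and hydrolysis raises it by roughly 0.06 to 0.08. With proteinase K it peaks and then slips partway back, so a single late reading could make a fast polymer look slow. I need whole curves.

1. I will precipitate each polymer from acetonitrile into 0.3% (w/v) aqueous poly(vinyl alcohol) and purify the particles. Repeat baselines should agree to about 0.01.
2. I will dilute to about 6.5 µg/mL in purified water, excite at 339 nm, and divide the intensity at 387 nm by that at 376 nm.
3. I will check the direction first, reading triplicates with and without 2 mM NaOH before and after 24 hours at 37 °C, alongside DLS. Only the treated samples should shift and lose count rate. The base response is established only for phenylalanine, so I must see for myself what the other two do. The enzyme runs need not end at the control's value.
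4. I will give fresh particles proteinase K at about 167 µg/mL and record at 37 °C, frequently at first and on past the peak. Reaching it takes roughly one to ten hours, so I need a long booking.
5. I will note each time to the peak. Earlier means faster, and this gives the same order as DLS.

I must not write "fully degraded" beside the peak. About a third of the starting count rate remains there, and DLS sizes are unreliable from then on. My timings will give neither a percentage degraded nor a completion time.

If the hydrolysed control rises and loses count rate while the blanks stay steady, I will rank by time to the peak. If the blanks drift equally or nothing shifts, I will rely on DLS.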